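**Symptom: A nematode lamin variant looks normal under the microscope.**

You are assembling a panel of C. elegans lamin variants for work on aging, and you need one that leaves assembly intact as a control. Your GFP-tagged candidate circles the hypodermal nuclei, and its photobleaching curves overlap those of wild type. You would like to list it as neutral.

**Possible cause:** This lamin is farnesylated. Membrane attachment can preserve both envelope staining and low mobility when assembly is poor, so one reading cannot vouch for the other.

**Action:** Prepare additional versions of wild type and every variant with serine replacing the CaaX cysteine. Image and bleach both sets at comparable expression, judging each variant against its own set's wild type. Reject the control if it becomes more mobile or more cytoplasmic than that reference.

**Caution:** Such masking is extrapolated from flies, and the paired sets check it in worms. Native lamin may still hide defects.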